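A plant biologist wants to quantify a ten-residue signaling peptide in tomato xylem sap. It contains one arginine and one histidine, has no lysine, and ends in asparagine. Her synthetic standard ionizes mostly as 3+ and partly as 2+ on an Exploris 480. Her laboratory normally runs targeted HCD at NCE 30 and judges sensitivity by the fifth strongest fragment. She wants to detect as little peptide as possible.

The telling detail is that the main ion carries three protons, while the peptide has only two basic side chains.

**Question 1. Where should she expect each ion to fragment best?**

The 3+ charge exceeds the Arg, Lys and His count, so its optimum may lie near 15, half her usual setting. The 2+ charge does not, which suggests 26 to 30. A separation of about ten units is plausible but too thinly supported to apply unchecked.

**Question 2. Does scoring the fifth fragment move the 3+ estimate into the twenties?**

It does not. The unheld proton probably opens several cleavage sites at low energy, so even the fifth fragment can be intense. Additional energy can destroy long, informative ions.

**Question 3. How can she locate the true optimum?**

She should infuse the standard and acquire five scans per charge state at NCE 4, 6, 8 and so on to 42, in random order. She then averages replicates and ranks fragments at least three residues long, omitting precursor-derived signals. The optimum gives the greatest absolute intensity at rank five, with lower values on both sides.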